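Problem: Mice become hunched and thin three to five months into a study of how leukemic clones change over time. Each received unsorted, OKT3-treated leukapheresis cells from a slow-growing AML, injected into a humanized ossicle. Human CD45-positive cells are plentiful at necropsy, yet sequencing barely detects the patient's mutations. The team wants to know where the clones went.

Suspect T-cell expansion with graft-versus-host disease, and stain for CD3 alongside CD33. OKT3 can fail after local injection, letting T cells overtake weak leukemia and dilute its mutations.

Repeat intravenously, which seeds established ossicles about equally well without irradiation. Give 0.4–1.0 million unwashed cells after 15–30 minutes with 1 µg OKT3 per million cells. Sequence sorted blasts, comparing variant allele frequencies with the input.

Findings are few and inconsistent across labs, so confirm the fix by checking monthly that human T cells remain below 1% in blood.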